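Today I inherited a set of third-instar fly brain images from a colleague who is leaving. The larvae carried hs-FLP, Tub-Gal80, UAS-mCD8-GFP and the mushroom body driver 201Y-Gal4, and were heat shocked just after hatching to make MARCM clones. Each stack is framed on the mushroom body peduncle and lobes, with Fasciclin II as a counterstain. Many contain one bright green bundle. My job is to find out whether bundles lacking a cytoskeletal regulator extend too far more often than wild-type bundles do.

A green bundle in a larval brain is not always a clone, because with GMR-Gal4, Bolwig's nerve makes GFP even when Tub-Gal80 is present. It enters through the optic stalk and continues past the lamina, where it can pass for an overextended retinal axon. If I were scoring that projection, I would have to pick out the nerve and set it aside in every hemisphere.

My images use a mushroom body driver, though, and cover the peduncle and lobes. The nerve ends in the larval optic neuropil and never joins these tracts. One bright bundle here is just what a mushroom body neuroblast clone should produce, so I will read it that way.

I will hide the genotypes, keep the stacks that include both lobe tips, and follow each bundle from the peduncle into the dorsal and medial lobes. Using Fasciclin II and the midline as landmarks, I will record whether labeled axons run beyond the normal endpoints. Then I will compare the proportion of affected clones between mutant and control, with no bundle deducted.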